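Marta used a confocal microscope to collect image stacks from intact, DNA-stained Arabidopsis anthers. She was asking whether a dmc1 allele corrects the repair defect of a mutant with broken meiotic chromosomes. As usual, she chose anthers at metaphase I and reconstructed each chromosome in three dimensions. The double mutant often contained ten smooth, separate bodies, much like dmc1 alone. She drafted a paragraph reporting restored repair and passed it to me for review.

Counting smooth bodies is the natural first test, and optical sections make it feel conclusive. Yet a reconstruction shows only an outline. A severed chromatid can lie neatly against its sister, probably held by cohesion, and reveal nothing until the two separate.

I asked Marta to image anaphase II through early telophase II, collecting roughly 50 cells across several plants for wild type, each single mutant and the double. Metaphase II must stay out of that pool because its sisters remain attached. She should record bridges and fragment numbers, then calculate the fragmented fraction per plant at each stage. A steeper rise between divisions than dmc1 shows would suggest concealed damage, although unresolved links snapping could contribute.

Her paragraph can stand if late fragmentation remains close to the dmc1 level and she confirms that breaks are made. Seeds per silique provide a check, as full rescue should bring them near the low dmc1 value. If almost every late cell contains fragments, she should describe a milder phenotype with repair still defective.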